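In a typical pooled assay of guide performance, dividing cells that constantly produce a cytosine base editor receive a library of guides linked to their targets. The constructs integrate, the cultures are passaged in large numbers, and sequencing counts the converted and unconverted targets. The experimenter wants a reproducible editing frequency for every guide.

Plan harvests for days 10, 14 and 17, and confirm in independent infections, sampled from day 3 to day 27, that editing is then near maximal and reproducible. The reason is that measured frequency equals edited descendants divided by all descendants. If editor activity slows division, the denominator outgrows the numerator, whatever the coverage. Permanent edits can thus become rarer, and replicates less alike, from around week three. Stable days estimate one frequency, so calculate Σ edited reads / Σ total reads across them within each replicate. The mechanism is unproven and the timing comes from one cell line, so let your curve decide.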